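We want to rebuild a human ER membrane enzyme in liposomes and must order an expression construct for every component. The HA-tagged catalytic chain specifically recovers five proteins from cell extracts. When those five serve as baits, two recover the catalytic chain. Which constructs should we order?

True members of a membrane complex can co-precipitate in just one direction. Ordering only reciprocal partners could therefore leave your enzyme incomplete. Since members share a particle, order the catalytic chain plus those of the five that consistently migrate with it on native gels. Since anti-HA can itself produce a complex-sized signal, compare against untagged cells. Since detergent can dislodge one member from an otherwise intact particle, lower its concentration stepwise before retagging, omitting or demoting a protein with no band. This may not suit every complex, so test borderline choices by catalytic-chain knockdown.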